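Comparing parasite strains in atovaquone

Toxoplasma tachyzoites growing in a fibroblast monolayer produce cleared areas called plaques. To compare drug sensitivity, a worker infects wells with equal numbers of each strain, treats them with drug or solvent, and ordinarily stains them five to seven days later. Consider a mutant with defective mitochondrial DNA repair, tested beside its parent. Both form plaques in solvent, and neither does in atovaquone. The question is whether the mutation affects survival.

Empty wells call for longer incubation, because survivors may grow too slowly to clear the monolayer within a week. Shorter exposure measures a different property, recovery after washout. Add drug after 4–5 hours of invasion, leave it on, and check spare plates for healthy vacuoles on days 5 and 7. Fix solvent plates while countable and all main treated plates at about day 12. Percent survival is 100 × treated plaques / solvent plaques for each strain. Support for this endpoint is limited, so confirm it on the spares.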